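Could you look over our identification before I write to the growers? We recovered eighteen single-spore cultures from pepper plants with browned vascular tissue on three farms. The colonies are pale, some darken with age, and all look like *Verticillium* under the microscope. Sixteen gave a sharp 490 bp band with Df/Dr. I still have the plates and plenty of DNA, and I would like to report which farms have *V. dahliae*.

Pepper stems can yield both *V. dahliae* and the similar-looking *Gibellulopsis nigrescens*, and either can produce your band, as can some other *Verticillium* species. Your sixteen positives are thus only candidates. Here is my plan.

1. Amplify and sequence all sixteen with ITS1/ITS4.
2. Place the reads in a bootstrapped tree of authenticated *Verticillium* and *G. nigrescens* sequences, since top database hits can mislead.
3. Run A1f/A1r, with a working positive control, to exclude *V. longisporum*.
4. Report a farm as confirmed once it has an A1-negative isolate grouping with *V. dahliae*.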